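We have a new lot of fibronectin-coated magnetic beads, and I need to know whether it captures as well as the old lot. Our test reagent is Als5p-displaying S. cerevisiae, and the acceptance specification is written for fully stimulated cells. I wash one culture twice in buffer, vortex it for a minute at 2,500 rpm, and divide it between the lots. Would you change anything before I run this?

Go ahead with that preparation. Pelleting raises Als5p binding, which misleads when the goal is adhesion as it exists in culture. That goal calls for unspun cells assayed in buffered growth medium. Your specification calls for stimulated cells, so there is no resting baseline to protect, and washing followed by vortexing provides a suitable standardized state.

Dispense the same suspension into triplicate tubes for each lot. Match bead numbers, shaking speed, incubation time and the delay after vortexing. Divide mean capture with the new lot by mean capture with the old, and apply your usual acceptance limits.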